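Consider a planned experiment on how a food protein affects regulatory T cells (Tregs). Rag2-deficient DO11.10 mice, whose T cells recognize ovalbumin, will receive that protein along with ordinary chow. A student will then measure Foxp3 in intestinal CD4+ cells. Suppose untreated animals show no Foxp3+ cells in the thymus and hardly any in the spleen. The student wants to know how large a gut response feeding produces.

Measure the response against the same gut tissue from mice eating the same chow without ovalbumin.

**1. Why can't the thymus and spleen provide the baseline?**

They can be empty or nearly empty of Tregs while the intestine is not. In this strain, chow-fed mice never given ovalbumin can surpass wild-type mice in the percentage of gut CD4+ cells expressing Foxp3. Counting all of those cells as induced would exaggerate the response.

**2. How can the student tell whether this applies to these animals?**

Laboratories do not all find the same thing, so the student should examine untreated mice from the home colony on their normal food. Gate live CD4+ cells bearing the transgenic receptor, and compare Foxp3+ percentages in the chosen gut site and spleen. A distinctly higher gut value exposes the background.

**3. What number should be reported as the response?**

Take the fed group's mean gut percentage and subtract the unfed group's mean for that same site. Report this difference, with both group values beside it.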